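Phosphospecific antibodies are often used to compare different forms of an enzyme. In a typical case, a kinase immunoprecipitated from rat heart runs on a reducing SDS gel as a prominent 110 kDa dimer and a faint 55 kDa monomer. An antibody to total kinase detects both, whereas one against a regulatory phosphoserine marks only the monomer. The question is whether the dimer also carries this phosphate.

Calling the dimer unphosphorylated could mistake a hidden epitope for an absent one. SDS-resistant oligomers can exclude one antibody on a blot while binding another.

Dissociate the dimer by prolonged incubation in reducing 2× SDS loading buffer, provided the modification tolerates heat and reductant. Conditions are not established, so try 5–60 minutes at 95°C and choose the mildest treatment that shifts nearly all dimer into the monomer band. Probe the released monomers beside an equal, routinely prepared portion. Phosphoserine signal beyond that of the original monomers suggests that the dimer was concealing it.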